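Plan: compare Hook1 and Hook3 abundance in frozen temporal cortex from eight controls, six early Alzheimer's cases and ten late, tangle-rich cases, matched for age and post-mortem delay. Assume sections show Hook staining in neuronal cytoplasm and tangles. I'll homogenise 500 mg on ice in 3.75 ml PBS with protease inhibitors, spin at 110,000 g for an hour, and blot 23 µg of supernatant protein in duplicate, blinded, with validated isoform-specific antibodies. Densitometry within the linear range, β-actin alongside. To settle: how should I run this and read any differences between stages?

I need to ask whether the supernatant holds the same share of Hook at every stage. Tangles are insoluble in PBS and will pellet at 110,000 g, taking their associated Hook with them, along with any bound to membranes. Since the sections show Hook in tangles, I expect this loss to grow with disease stage. Moving a quarter of the soluble pool into aggregates would look like a 25% decrease with no change in total. I can't size that share from staining, but in tangle-rich cortex it could plausibly explain the whole difference. Equal loading and soluble β-actin won't correct it.

Late cases also have fewer neurons and more glia. Actin comes from both, so neuronal loss could lower Hook relative to actin without any change per neuron.

As planned, I would measure only soluble Hook. I'd therefore save whole homogenate for SDS/urea extraction and keep the pellet, extracting it likewise and treating resistant material with formic acid. I'd blot total, supernatant and pellet by tissue equivalents, with phospho-tau, a neuronal marker and a total-protein stain. Lower soluble Hook with more in the pellet and a steady total would mean redistribution. Only a lower total would mean reduced abundance, and I'd compare that with the neuronal marker before suggesting downregulation.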